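Can a stronger treatment deliver less? Lysine hydrochloride stops glutaraldehyde cross-linking, forming a coloured product. That product appears fastest at intermediate concentrations. A large excess slows it, probably through the added salt, although the eventual colour hides the delay.

Likewise, a little ultraviolet light can induce many mutants in environmental pseudomonads, while a heavy exposure yields few or none, probably because too many cells die before they can be counted. Both responses have a peak that is easily overshot.

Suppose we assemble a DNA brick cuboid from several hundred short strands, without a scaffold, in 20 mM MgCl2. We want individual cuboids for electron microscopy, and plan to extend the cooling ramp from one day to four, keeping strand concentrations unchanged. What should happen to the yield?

We are again increasing treatment without locating the peak, beyond which losses outrun gains. Warm time stands in for dose, and free cuboids for product. Aggregation could cancel the expected improvement.

For scaffolded origami, longer is not safer: 1–4 hours in a narrow window, sometimes above 60 °C, can suffice, and further incubation apparently adds multimers. Bricks nucleate differently and may really need longer, so test:

1. Denature, then record light scattering for 30 minutes per degree while cooling.
2. Anneal only at steps with large rises, extending holds where the signal keeps climbing.
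3. Cool quickly to 4 °C.
4. Compare monomer bands and wells against the long ramp on agarose.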